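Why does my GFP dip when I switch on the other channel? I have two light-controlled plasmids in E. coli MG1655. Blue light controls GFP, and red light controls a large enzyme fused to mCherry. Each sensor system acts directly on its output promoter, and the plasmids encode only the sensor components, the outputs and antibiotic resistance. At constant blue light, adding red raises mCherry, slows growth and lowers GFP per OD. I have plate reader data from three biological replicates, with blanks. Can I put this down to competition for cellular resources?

Best answer: Yes, burden is the sensible reading, and you can quantify it in the usual way.

The time to hesitate is when a circuit contains a λ cI inverter. An inverter makes the most repressor while its output is off, and that cI can lower expression from a neighboring circuit with no designed cI target. The visible reporter is then a poor guide to what is affecting the partner. Your sensors act directly on their output promoters, though, and nothing in these cells makes cI. You have no repressor level to track and no inverter to remove. Your GFP also falls when the large protein is being made and growth slows, just as resource competition predicts.

Go ahead as follows.

1. Subtract the medium blank from OD and fluorescence, and correct for the autofluorescence of cells without reporters. Divide corrected GFP by corrected OD to get P.

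2. Compare cultures in the same growth phase, at one blue intensity that gives clear GFP expression. For each replicate, calculate P with red divided by P without red. One minus this ratio is the fractional loss of GFP. Report the mean and spread.

3. Measure both reporters over a grid of red and blue intensities, including zero for each. If you pulse the LEDs, multiply peak intensity by the fraction of time on to get the average. If your red sensor is a bacteriophytochrome, include settings around 1–2 µW/cm², where it may already be half activated. Check the blue-only wells for mCherry too, since strong blue light can activate such sensors.

4. At fixed blue, plot GFP per OD and growth rate against mCherry per OD. With burden, both should decline as the fusion accumulates.

If the loss matters for your application, use less red light or a weaker ribosome binding site for the fusion, and measure again.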